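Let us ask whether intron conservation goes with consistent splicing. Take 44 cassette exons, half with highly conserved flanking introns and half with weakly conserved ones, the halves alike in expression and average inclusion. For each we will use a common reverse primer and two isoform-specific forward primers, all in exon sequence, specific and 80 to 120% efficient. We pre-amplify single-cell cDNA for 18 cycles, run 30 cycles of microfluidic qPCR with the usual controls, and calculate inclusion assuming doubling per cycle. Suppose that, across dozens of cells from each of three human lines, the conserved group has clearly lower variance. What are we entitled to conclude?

In qPCR we infer starting amounts from the number of cycles needed to reach a threshold. If a primer pair does not quite double its product, the error compounds, and over pre-amplification and qPCR it can skew an isoform ratio severalfold or more. However, each pair carries the same efficiency into every cell. It mainly shifts that exon's apparent inclusion, and can stretch or compress the spread in doing so.

We might wonder whether this could make the conserved group look more consistent. For that, the errors would have to sort by conservation, for example by repeatedly pushing conserved exons towards zero or full inclusion, where variance is squeezed. But we defined the groups by their introns, and our primers bind exon sequence in spliced cDNA. All pairs meet the same efficiency limits, and the groups are alike in expression and average inclusion. With 22 exons in each, we expect efficiency errors to fall in both directions on both sides, adding scatter among exons with no reason to produce a clear separation between groups.

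We can therefore conclude that, among these exons and in these three lines, highly conserved flanking introns go with more uniform inclusion from cell to cell. This is an association, consistent with conserved intronic sequence helping to control splicing precisely, and it answers the question we asked.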